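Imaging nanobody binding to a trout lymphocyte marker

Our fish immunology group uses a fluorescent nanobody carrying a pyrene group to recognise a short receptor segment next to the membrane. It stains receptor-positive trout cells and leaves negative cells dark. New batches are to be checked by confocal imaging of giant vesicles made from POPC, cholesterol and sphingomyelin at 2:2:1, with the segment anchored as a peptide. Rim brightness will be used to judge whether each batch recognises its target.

1. Include about 3 mol% DSPE-PEG2000 as a stand-in for the cell's carbohydrate coat. Aromatic conjugates can bind bare, cholesterol-rich membranes without any epitope, even when negative cells stay dark.
2. Titrate 0–5 mol% in peptide-free vesicles at the working nanobody concentration, because the default rests on one Fab. Keep the lowest level at which the rim-to-background ratio matches that of pyrene-free nanobody.
3. At that level, compare vesicles carrying no peptide, the epitope or a nonbinding alanine mutant. Brightness indicates recognition only if the intact epitope alone gives signal.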